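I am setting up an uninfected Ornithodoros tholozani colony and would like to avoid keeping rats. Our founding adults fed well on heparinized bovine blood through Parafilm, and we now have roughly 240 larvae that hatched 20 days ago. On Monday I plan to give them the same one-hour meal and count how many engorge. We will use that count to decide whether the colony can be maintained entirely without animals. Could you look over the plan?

Monday's count could persuade you that rats are necessary when they are not. Larvae of this species appear too small to attach to Parafilm, so even healthy ones may stay empty. They will, however, engorge when immersed in blood overnight, and you should expect to lose only around one in ten or fewer.

Base your decision on this procedure instead.

1. Keep your larvae dark, at 25°C and 80% relative humidity. On Monday they will still be inside the feeding window of 14–32 days.
2. Set up a few 1.5 mL conical microcentrifuge tubes with 100 µL of your heparinized blood in each. It should be a week old at most and negative for Borrelia by PCR.
3. Place five larvae straight into the blood in each tube, and hold them overnight in a water bath set to 35°C.
4. On Tuesday, take off the blood, wash them in three changes of phosphate-buffered saline, and dry them on tissue.
5. Return engorged larvae to the incubator, one per tube, with two lid holes covered from within by breathable tape.
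6. Repeat the meal for unfed larvae the next Monday.

Express engorgement and deaths as shares of all larvae exposed, and moulting as a share of those engorged. Record the immersion hours, because the best duration has not been determined, and scale up when first-stage nymphs emerge. Bigger groups, younger larvae and briefer immersions are unvalidated.

From then on, go back to Parafilm, giving five ticks of one stage an hour over 1.5 mL of blood at 37°C. For first-stage nymphs, prick the film with a 23-gauge needle so that they touch blood. Coat the tick side with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, evaporating all the solvent. Stay with one dog, since changing donors might slow development, and allow roughly 8–18 months per generation.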